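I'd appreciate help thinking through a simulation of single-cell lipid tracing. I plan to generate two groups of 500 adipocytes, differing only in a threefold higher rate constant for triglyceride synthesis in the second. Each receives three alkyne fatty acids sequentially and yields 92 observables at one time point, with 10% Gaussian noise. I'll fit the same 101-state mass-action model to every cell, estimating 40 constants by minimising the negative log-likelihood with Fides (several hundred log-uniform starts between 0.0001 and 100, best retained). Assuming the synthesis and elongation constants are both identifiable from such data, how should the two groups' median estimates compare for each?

Let's follow the label. Each alkyne fatty acid enters a precursor pool, from which it can be elongated, incorporated into triglyceride or sent down another modelled route. When we triple the synthesis constant, we drain the substrates of that step faster, so less label may remain for elongation. Elongated products can therefore change, and triglyceride need not rise threefold. But we are estimating constants, and each flux is a constant multiplied by substrate amounts. Because we generate and fit with the same equations, that competition is already accounted for.

Next we reduce the states to 92 observables at one time and add noise. Sequential labelling puts timing information into that snapshot, and we have assumed that both constants are identifiable, so poorly determined constants elsewhere needn't spoil them. Could noise bias a nonlinear fit? It can skew individual estimates, but with 10% noise and a matching likelihood, we would expect any shift in the median to be small beside a threefold difference.

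Then we hand the data to Fides, which could settle in a local minimum and assign a synthesis change to another reaction. To move a median substantially, that would have to happen in a sizeable share of cells, mostly in one direction. As a rough illustration, if only 2% of starts reach the best basin, 300 starts miss it about 0.2% of the time. We don't know the actual success rate, but we can check it cheaply by starting some fits at the true parameters and seeing whether they beat the retained solutions. With hundreds of starts, and true values inside the bounds, trapping is unlikely to drive the comparison.

So we should find a median synthesis constant about three times higher in the second group, and essentially equal median elongation constants, with individual estimates scattered around their true values.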